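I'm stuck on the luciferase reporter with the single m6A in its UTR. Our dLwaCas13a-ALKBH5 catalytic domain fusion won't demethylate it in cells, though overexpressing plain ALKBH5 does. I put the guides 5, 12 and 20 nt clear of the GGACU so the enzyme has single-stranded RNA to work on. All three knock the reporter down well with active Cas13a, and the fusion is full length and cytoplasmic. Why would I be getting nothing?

Most likely it is because you kept every guide clear of the site. ALKBH5 does prefer single-stranded RNA, but with its catalytic domain on a short linker to dLwaCas13a, the spacer should cover the methylated A, and even a gap of a few nucleotides can leave you with nothing. How the enzyme reaches a covered base is unclear. Knockdown shows that your guides bind, but says nothing about where the demethylase ends up.

Calling the methylated A position 0, make a 28 nt spacer that is the reverse complement of −14 to +13, plus one or two shifted versions that still cover it, since the best position isn't settled. A version with a C mismatch opposite the A is a cheap, speculative extra, since it loosens pairing there. Compare them at 48 hours with a non-targeting guide, using plain ALKBH5 as the positive control, and expect partial removal. The boundary may vary with site and linker, so include your 5 nt guide as a likely negative. Repeat any hits with an H204A fusion, because a guide covering the site could block methylation or interfere with SELECT without any demethylation.

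The next possibility is that the domain is inactive as built, which your plain ALKBH5 result doesn't exclude if that was full length. In the same transfection, express the domain unfused. If it fails, check that it spans roughly residues 66 to 292, or return to the full-length enzyme. If it works but no guide does, try a longer flexible linker or the other terminus, and tile again.

Location is a less likely candidate, since this editor can demethylate in the cytoplasm. Still, plain ALKBH5 is largely nuclear and may act on your reporter before export, so an NLS version of the fusion is worth trying. Also cut the reporter plasmid five to tenfold so that fresh transcript doesn't swamp the editor, and judge by methylation itself, since luciferase may barely respond to one site.

If all that fails, move to dPspCas13b with full-length ALKBH5, which can work with guides well away from the site.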